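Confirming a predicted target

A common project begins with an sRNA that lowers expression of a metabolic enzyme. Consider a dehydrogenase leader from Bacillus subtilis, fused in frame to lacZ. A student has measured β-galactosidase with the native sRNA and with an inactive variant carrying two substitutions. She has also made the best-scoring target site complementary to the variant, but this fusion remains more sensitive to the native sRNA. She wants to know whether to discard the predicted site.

Discarding the site now could mean rejecting a true contact. One sRNA segment can recognize two stretches of the same mRNA. After only one is compensated, the variant remains mismatched at the other, where the native sRNA can still bind.

The remedy begins with a wider search. Scan the full leader and first codons against the 10–15 sRNA nucleotides spanning the substitutions, accepting wobble pairs and weak matches. Repeat with the best site masked, and inspect manually. Given a second candidate, draw both duplexes and compensate them separately and jointly, leaving the Shine-Dalgarno core, start codon and local structure intact.

Assay all four fusions, including the original, with empty vector and each sRNA. For each fusion, fold repression equals empty-vector activity divided by activity with sRNA. A reversal of preference confined to the joint mutant implicates both sites and should be checked by gel shift. Single mutants that respond to both sRNAs suggest redundancy. Until additional sites have been sought and tested, the student's result is inconclusive.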